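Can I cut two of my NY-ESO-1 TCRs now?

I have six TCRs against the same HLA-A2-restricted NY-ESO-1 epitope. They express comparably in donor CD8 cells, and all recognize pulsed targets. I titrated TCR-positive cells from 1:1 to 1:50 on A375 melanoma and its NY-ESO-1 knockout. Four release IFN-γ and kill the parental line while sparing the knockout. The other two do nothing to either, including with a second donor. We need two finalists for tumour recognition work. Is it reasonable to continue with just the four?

The usual practice is to discard whatever fails on an antigen-positive line, and its weakness is that the line may not display enough of the epitope in question. Low expression, or possibly the cell background, can then make every TCR against that epitope look useless. That is a concern when a whole specificity is silent and the only positive controls are pulsed cells or TCRs against other epitopes.

Your six share one epitope, and four recognize A375 in an antigen-dependent manner. The line demonstrably presents it, so go ahead.

1. Record A375 as a valid target for this epitope, with the knockout as your specificity control. You don't need additional lines to make this cut.

2. Drop the two nonresponders. You have already accounted for receptor expression, effector number and donor, and measured both cytokine and killing. They might respond to more antigen, but they miss a level that their competitors detect.

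3. Check the remaining four against the knockout at the highest effector dose in both donors. Exclude any with reproducible activity there.

4. Rank them using the titrations you already have, favouring those that keep killing and making IFN-γ as effectors become scarce.

5. Add peptide titrations. If the CD8 curves are hard to separate, test purified, transduced CD4 cells to find receptors that work without the CD8 coreceptor. Base the order on function, because multimer staining can overstate or understate performance.

6. Confirm your best two on other HLA-A2-positive tumour cells that naturally express NY-ESO-1, ideally patient-derived, with antigen-negative controls. Recognition of A375 doesn't establish what a patient's tumour presents.

If you later add TCRs against a different NY-ESO-1 epitope, establish afresh that A375 presents that one before rejecting any of them.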